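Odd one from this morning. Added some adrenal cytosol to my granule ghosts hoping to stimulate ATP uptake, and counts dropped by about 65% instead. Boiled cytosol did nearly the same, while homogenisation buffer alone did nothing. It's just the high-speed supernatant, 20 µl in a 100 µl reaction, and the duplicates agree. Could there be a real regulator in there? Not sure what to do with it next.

My best bet is a small molecule carried over with the cytosol, most likely endogenous nucleotides. ATP, ADP and GTP largely survive brief boiling and compete with your tracer. A regulator is possible, but the boiled control argues against most proteins, including ATPases.

Check your cold ATP concentration first. After a fivefold dilution, cytosol probably contributes a few tenths of a millimolar nucleotide at most. That could matter in a low-ATP assay, but competition would struggle to explain a 65% drop against several millimolar. In that case, suspect something weakening the membrane potential, such as fatty acids. Phosphoenolpyruvate at tens of micromolar and phosphate at a few millimolar also inhibit uptake, so either could contribute if enough remains after dilution.

Next, pass the cytosol through a desalting column equilibrated in assay buffer, and spin another portion through a rinsed 3 kDa filter. Compare untreated cytosol, desalted cytosol and filtrate at equivalent doses, each with and without bafilomycin. If the filtrate inhibits and the desalted material doesn't, you have a small molecule. Treat that filtrate with alkaline phosphatase, filter out the enzyme and retest alongside a mock digest. Loss of inhibition points to nucleotides or another phosphorylated metabolite, such as phosphoenolpyruvate. If inhibition persists, measure phosphate before ruling these out, since the digest releases it.

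If inhibition survives desalting, try rescuing uptake with 0.1% fatty-acid-free BSA, then test protease sensitivity. A large, protease-sensitive inhibitor would be worth pursuing.

Use desalted cytosol for your original experiment too, since the inhibition could be hiding the stimulation you wanted.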